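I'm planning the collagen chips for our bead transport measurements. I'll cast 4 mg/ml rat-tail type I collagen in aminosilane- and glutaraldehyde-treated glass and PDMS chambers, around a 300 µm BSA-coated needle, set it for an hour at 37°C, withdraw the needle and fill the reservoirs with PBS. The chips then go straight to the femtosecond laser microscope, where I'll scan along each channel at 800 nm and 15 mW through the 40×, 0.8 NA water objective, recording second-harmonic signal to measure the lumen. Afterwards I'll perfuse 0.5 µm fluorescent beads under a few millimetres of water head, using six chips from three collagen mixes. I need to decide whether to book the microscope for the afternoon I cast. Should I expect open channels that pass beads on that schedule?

An hour at 37°C is normally enough for neutralized collagen at 4 mg/ml to set firmly around a needle and hold a 300 µm channel. The main mechanical risks come when you pull the needle, since the gel could tear or leave the chamber wall. Your BSA coating reduces sticking to the needle, and the aminosilane and glutaraldehyde anchor the gel to the chamber, so both are covered. There are no cells to contract or digest it, and the PBS keeps it wet.

The laser deserves a thought because you scan before perfusing. Assuming the usual oscillator at around 80 MHz, 15 mW is about 0.2 nanojoules per pulse. Through a 0.8 NA objective, that is an ordinary imaging dose. Water and collagen absorb very little at 800 nm, and the fluorescent beads won't be there yet, so I wouldn't expect a moving beam to cause meaningful heating, bubbles or damage to the wall.

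The second-harmonic signal comes from collagen fibrils, so your lumen will appear as a dark space. Trapped air would be dark too, but a bubble that size would distort the image beyond it and be obvious through the eyepieces. The far wall may look dimmer with depth, which affects how sharply you can place it but says nothing about blockage. In any case, the beads will test continuity directly a little later.

As for flow, the beads are six hundred times narrower than the channel, so a few sticking to the wall won't plug it. If the channel is about a centimetre long, three millimetres of water should initially drive a mean speed of several millimetres per second. That is ample, while the pressure of about 30 pascals is gentle for an anchored gel. The surrounding collagen resists flow far more than the lumen does, so nearly all the fluid should follow the channel.

Yes, I'm fairly confident you'll have open channels that pass beads that afternoon. Book the microscope and go ahead as planned.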